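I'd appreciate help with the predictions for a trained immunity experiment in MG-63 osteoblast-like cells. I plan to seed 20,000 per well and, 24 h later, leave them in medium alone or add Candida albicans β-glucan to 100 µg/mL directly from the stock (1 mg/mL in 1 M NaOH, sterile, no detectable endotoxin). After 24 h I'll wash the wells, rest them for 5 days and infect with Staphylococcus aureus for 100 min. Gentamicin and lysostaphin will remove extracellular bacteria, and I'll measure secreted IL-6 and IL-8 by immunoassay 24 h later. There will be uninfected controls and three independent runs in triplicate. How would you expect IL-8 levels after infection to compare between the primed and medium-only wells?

The standard β-glucan training protocol was developed on monocytes, using glucan in a near-neutral suspension. It relies on cells that sense glucan through Dectin-1, divide little during the rest and survive priming. MG-63 is a proliferating osteosarcoma line in which comparable Dectin-1 signaling cannot be assumed, and several divisions could dilute any priming. The glucan might also alter growth enough to shift cytokine output per well. These effects could change the size of a training response, but they matter only if the cells survive the addition.

Survival depends on the solvent. Reaching 100 µg/mL from 1 mg/mL is a tenfold dilution, so the primed wells receive 100 mM NaOH. Common media contain roughly 25–45 mM bicarbonate, which this would overwhelm, taking the pH to roughly 12 or above. Incubator CO₂ would bring it down far too slowly, since that much alkali dissolves membranes and denatures proteins within minutes. Washing at 24 h cannot reverse the damage, and essentially no cells should remain to repopulate the wells. Meanwhile, the medium-only cultures will keep growing and should secrete IL-8 when infected.

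IL-8 should therefore be far lower in the primed wells than in the infected medium-only wells, probably at or near assay background, and IL-6 should follow suit. Uninfected primed wells will also be near blank. This would reflect killing by NaOH and say nothing about training or tolerance. To test priming, the stock should be neutralized and dialyzed or washed into PBS, retaining any glucan that precipitates, or replaced with an aqueous suspension. Neutralizing with HCl alone would leave about 100 mM extra NaCl in the culture, a substantial osmotic stress. An identically processed vehicle control, a pH check before dosing and viable cell counts after priming and before infection would then make the comparison interpretable.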